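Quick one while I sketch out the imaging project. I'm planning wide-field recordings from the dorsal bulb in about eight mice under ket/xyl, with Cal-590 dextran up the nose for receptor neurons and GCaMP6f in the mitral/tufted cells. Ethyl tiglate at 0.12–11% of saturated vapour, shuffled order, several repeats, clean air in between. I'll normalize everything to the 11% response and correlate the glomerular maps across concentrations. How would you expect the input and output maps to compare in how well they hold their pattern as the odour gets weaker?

Both channels report calcium, but in different compartments. Cal-590 sits in receptor terminals confined to glomeruli, and weaker odour should leave only the most sensitive ones active. Within the bulb, inhibition restrains strong inputs while dendritic excitation amplifies weak ones, which should steady the output pattern.

Could the sensors alone produce that difference? Correlation ignores uniform scaling, so only nonlinearity or noise matters. GCaMP6f would have to be near saturation across much of your roughly 90-fold range to freeze the map. That is unlikely for a signal pooled over many dendrites, and the two affinities are broadly similar, at a few hundred nanomolar. GCaMP6f's greater cooperativity also tends to suppress weak responses, which works against apparent stability.

The output channel also collects blurred light from lateral dendrites and somata. A uniform offset wouldn't alter a Pearson correlation, but a broad, reproducible hump could keep maps correlated even without any circuit transformation. Noise in faint input maps would widen the gap too. Both could inflate the difference, though neither should preserve sharp output peaks at individual glomeruli. Subtracting the local surround and comparing against repeat-to-repeat correlations will show how much they contribute.

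I'd expect the output maps to hold their pattern better. Input correlation with the 11% map should fall steadily as glomeruli drop out, while output correlation and normalized amplitude should decline more gently, with the clearest separation at low to intermediate concentrations. Expect partial invariance, with both maps degrading near threshold. Your sensor pairing is reasonable for seeing this.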